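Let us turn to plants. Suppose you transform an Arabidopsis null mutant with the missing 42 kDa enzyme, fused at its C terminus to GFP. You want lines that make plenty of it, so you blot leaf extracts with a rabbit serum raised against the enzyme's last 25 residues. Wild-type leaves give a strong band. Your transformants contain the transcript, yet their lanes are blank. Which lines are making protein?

Any of them could be. You may object that the serum is polyclonal, the sample is denatured, and every residue of the immunogen is still there. But a rabbit given a short peptide may respond mainly to one or two epitopes. If binding needs the terminal carboxyl group, consider what you have done: you have turned that group into a peptide bond. No amount of unfolding brings it back.

So run two identical blots carrying wild type, the null mutant and your transformants. Give one the serum, and give the other an antibody against a different part of the enzyme. Anti-GFP also works here, although it cannot report untagged protein. GFP adds 27 kDa, so look near 69 kDa. A band at 27 kDa alone does not establish an intact fusion.

If only the second blot shows the fusion, rank your lines with that antibody. If both do, either is usable. If neither does, write "expression unconfirmed".

We have little evidence on how often sera fail like this, and the carboxyl explanation is unproven. That is why you test yours before believing an empty lane.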